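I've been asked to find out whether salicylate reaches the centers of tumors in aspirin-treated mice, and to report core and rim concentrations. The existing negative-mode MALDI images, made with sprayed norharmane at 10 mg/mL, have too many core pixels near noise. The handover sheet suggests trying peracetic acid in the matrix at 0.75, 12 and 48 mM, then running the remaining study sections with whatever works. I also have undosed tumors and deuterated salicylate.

The usual broad sweep would probably send me back to plain matrix, leaving the cores unmeasurable. Peracetic acid helps only around 5 mM. It barely matters near 1 mM and already costs signal at 10 mM, probably in part because the crystals coarsen. I could end up mistaking poor sensitivity for poor penetration.

So I'll first compare 0, 2, 3.5, 5 and 7 mM, sprayed over matching dried spots of 1 mM salicylate on undosed tumor, three per condition. The precise optimum is poorly established, and I'll cover both core and rim. My score is mean m/z 137.02 intensity over the plain control. I can't score on the deuterated ratio, which cancels shared enhancement. I need improvement beyond replicate scatter and fine, uniform crystals on the tissue under polarized light. Ties go to less oxidant.

After checking delocalization, the m/z 93.03 fragment and undosed blanks, I'll spray deuterated salicylate with that recipe and calibrate the ratio on tumor tissue. Only then will I use the study sections to compare core and rim.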